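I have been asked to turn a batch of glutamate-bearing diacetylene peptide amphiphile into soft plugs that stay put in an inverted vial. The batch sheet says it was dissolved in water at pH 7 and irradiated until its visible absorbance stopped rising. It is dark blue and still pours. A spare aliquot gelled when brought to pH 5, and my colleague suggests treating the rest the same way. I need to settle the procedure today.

The irradiation is already finished, so the acid comes after the chemistry. I would hesitate if these were still monomers, because suppressing their charge can strengthen assembly while apparently spoiling the packing that diacetylenes need to react. Then I would start at pH 7 and choose conditions by polymer absorbance. Here the covalent backbone already exists, and all I need is for the fibers to hold together. I will acidify the batch to pH 5 as suggested, let the plugs set, and invert the vials to check them.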